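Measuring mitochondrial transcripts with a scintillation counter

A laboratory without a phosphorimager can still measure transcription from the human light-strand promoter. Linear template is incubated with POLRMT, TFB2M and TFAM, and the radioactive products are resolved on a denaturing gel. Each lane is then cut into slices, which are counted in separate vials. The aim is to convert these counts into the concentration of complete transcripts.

Whatever the detector, the result depends on how the RNA is started. Use a 5′-radiophosphorylated RNA trimer corresponding to positions +1 to +3. Its identical bases suggest a risk of slippage, yet it gives specific, efficient extension. Slippage and dead-end products arise instead with the dinucleotide, while the seemingly safer trimer ending on the first different base, +4, initiates weakly. These differences are known only qualitatively, so verify that full-length RNA forms. Its concentration equals total primer concentration multiplied by the fraction of all counts, free primer included, in the run-off slice.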